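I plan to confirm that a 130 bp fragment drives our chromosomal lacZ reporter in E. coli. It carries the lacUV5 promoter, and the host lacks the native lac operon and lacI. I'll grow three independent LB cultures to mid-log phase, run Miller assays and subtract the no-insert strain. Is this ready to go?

Subtracting a control with activity of its own can mislead, as when a supposedly inactive compound kills more leukaemia cells than the drug it accompanies. It matters when the error in the baseline rivals the signal.

An empty reporter can read a few Miller units above an insert's actual background, enough to hide a weak promoter. A tie in that situation is unresolved without the same fragment carrying inactivating −10 substitutions.

But lacUV5 is strong, and your host has no Lac repressor. Expect hundreds to thousands of units, beside which a few make no difference. Go ahead with your three cultures, assay the no-insert strain alongside them, and subtract it as planned.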